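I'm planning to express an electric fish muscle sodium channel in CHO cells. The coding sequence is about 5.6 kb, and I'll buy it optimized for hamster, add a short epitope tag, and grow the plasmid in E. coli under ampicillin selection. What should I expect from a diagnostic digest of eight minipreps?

Possibly a mixture of patterns, since you are asking bacteria to maintain a long insert tuned only for expression elsewhere. Such tuning can preserve repeats or accidental bacterial promoters, which probably give an advantage to cells that lose part of the insert. Your antibiotic selects only for the backbone, so healthy colonies could yield shortened channel genes.

For your fish this is only a suspicion, as many sodium channel genes propagate well. Poison frog NaV1.4, however, can stay unstable after routine optimization, and becomes stable when recoded for maximum difference from the native DNA.

Screen extra colonies in a strain for unstable DNA at 30 °C, sequence whole plasmids, and check them again after regrowth. If independent clones keep rearranging, resynthesize with the most divergent synonymous codons, keeping the protein identical and the supplier's automatic optimization off.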